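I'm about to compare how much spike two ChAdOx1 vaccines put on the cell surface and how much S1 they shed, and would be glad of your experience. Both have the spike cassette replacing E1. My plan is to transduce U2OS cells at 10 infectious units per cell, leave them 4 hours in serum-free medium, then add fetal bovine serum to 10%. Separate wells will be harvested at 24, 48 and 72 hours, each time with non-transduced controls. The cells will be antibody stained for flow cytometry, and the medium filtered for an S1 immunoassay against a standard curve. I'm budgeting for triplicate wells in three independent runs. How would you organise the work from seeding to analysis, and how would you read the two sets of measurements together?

The natural reading is that more surface spike with less soluble S1 means better retention, while more of both suggests higher expression. Less on the surface with more in the medium points to greater shedding.

Could the vectors kill enough cells for released spike to mimic shedding? That would take substantial lysis, and both lack E1, which U2OS cells don't supply. There is no lytic replication, and 10 infectious units per cell is a modest dose, matched between vaccines. I'd expect little death over 72 hours, so the usual viability gate is enough.

I'd seed the day before, sparsely enough to last three days, and count a spare well to set the dose, using stocks titrated the same way. Keep medium volumes equal and don't change the medium after adding serum. At each harvest, spin, filter and freeze the medium. Detach the cells with EDTA, since trypsin can cleave spike, and stain them cold and unpermeabilised with an antibody that recognises both spikes equally. Record percentage positive and median fluorescence in live single cells, gating against the non-transduced controls. Assay S1 at dilutions within the standard curve.

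Then average the triplicates and compare vaccines over time on log-transformed values, with run as a block (n = 3). Surface staining is a snapshot and S1 accumulates, so compare S1 relative to surface signal at matching times. A consistently higher ratio identifies the vaccine that sheds more for what it displays.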